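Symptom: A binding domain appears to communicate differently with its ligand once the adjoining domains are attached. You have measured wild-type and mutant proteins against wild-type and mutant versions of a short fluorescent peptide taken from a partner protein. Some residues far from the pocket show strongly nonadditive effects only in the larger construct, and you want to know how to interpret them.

Repeat the cycles in both constructs with a longer, natively extended peptide before assigning anything to the adjoining domains. Coupling belongs to the entire complex, including peptide and dye. With a longer ligand, strong distal couplings can vanish and the two maps can converge. This can happen even if affinity barely changes and the couplings recur at a second peptide position.

Use the same mutations, covering the residues of interest and some near-zero controls. Obtain each Kd as koff/kon from phases of the same conformation. Calculate coupling as RT ln[(Kp × Kl)/(Kw × Kpl)], where p, l, w and pl denote protein mutant, ligand mutant, wild-type pair and double mutant. Negative values mean greater than additive weakening.

For each peptide, subtract isolated from multidomain coupling, using replicates and propagated errors. Differences below roughly 0.2–0.3 kcal/mol are unconvincing. A persistent difference supports a neighbor effect, while one that disappears is specific to that peptide's complex.

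Evidence on how often length matters is thin. Extension also moves an end label, so separate the two effects by relocating the dye.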